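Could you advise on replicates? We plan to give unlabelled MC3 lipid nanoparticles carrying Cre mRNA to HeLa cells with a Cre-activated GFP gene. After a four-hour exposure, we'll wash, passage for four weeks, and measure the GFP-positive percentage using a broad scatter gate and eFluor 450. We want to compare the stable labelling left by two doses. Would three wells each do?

Spillover from the particles is no concern, since they carry no label.

Your gating does resemble a risky arrangement, in which injured cells slip through a viability test and count as healthy non-responders. Hours after nanoparticle treatment, eFluor 450 can miss about half of a low-forward-scatter, barely expressing population that propidium iodide and Annexin V reveal. But those cells must still be in the sample to distort it. After four weeks of passaging, you will be measuring descendants of the cells that kept dividing, which is the population you care about.

Keep your usual gate and dye. For replication, start with three independent transfections on different days, each including both doses and an untreated control to set the GFP threshold. Average any replicate wells within a day, and compare the doses as pairs across days.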